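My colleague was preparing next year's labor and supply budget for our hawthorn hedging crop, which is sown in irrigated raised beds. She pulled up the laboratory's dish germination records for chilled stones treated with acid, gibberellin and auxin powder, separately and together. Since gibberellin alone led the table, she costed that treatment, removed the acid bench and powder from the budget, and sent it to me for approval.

These savings are premature. Steps that look worthless or damaging on wet paper can belong to the best treatment in beds, where gibberellin alone may fail. Leaching from unscarified stones is a suspected cause, and whether hawthorn behaves this way needs checking. Restore both items and fund a bed sowing with ordinary chilling and irrigation. Allot roughly 70 stones each to a control, the three separate treatments, acid with gibberellin, and the complete sequence of acid, gibberellin and powder. Once emergence finishes, divide each treatment's cost by its live seedlings and budget from that.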